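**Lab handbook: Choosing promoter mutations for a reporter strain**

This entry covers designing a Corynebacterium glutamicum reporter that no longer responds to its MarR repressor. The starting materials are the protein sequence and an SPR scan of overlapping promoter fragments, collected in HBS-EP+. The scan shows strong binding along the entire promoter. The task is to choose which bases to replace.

1. Check the repressor for cysteine before designing mutations. Even one can couple dimers through disulfides, adding mass that mimics promoter coating.
2. If it has any, rescan pre-reduced protein with fresh 1 mM DTT in sample and running buffers. Leave concentration, salt and competitor unchanged to isolate oxidation.
3. If a few positives remain, trim and align them, then mutate their shared site, the likely operator.
4. If binding stays uniform, postpone the design and investigate electrostatics, aggregation and chip binding. Only one protein underpins this explanation, so yours may differ.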